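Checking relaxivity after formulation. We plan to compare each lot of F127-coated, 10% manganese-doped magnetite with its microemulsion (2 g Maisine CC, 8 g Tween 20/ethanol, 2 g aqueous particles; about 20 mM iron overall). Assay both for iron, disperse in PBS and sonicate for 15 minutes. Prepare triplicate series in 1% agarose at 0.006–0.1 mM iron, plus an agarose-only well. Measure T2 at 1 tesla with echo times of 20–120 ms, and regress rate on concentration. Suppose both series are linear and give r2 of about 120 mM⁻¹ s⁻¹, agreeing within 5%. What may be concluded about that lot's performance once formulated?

The carrier is diluted in step with the iron, so any relaxation it causes would enter the slope, and the agarose-only well would not remove it. Its size therefore matters. Going from 20 mM to 0.1 mM iron is a 200-fold dilution, leaving roughly 0.4% oil, surfactant and ethanol in the most concentrated well. That little diamagnetic material should add on the order of 0.1 s⁻¹ or less, whereas the particles add about 12 s⁻¹. A contribution of around 1% falls within the agreement between the series and could not conceal a meaningful loss.

The lot has therefore kept its transverse relaxivity through formulation, at about 120 mM⁻¹ s⁻¹ per unit of iron, with no difference resolved at the 5% level. Linearity supports using that single value across 0.006–0.1 mM. Once dispersed and measured in agarose at 1 tesla, the microemulsion provides the same T2 contrast as the original particles at equal iron concentration, and the lot can be recorded as passing this check.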